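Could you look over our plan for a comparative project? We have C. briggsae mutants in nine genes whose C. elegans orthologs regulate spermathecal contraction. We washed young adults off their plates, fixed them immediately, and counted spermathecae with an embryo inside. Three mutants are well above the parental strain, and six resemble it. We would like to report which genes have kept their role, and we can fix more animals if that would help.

Keep the three as candidates, but watch ovulation in immobilized animals before saying that the other six have lost their role. Your worms were moving until fixation. In C. elegans, animals with ordinary occupancy can fail most transits once held still, possibly because body wall contractions otherwise help expel embryos. If that applies here, fixing more worms will not reliably reveal it. The evidence is slim and the mechanism untested, so check directly in your species.

1. Recheck your slides for embryo fragments, which also justify advancing a mutant. Include a known trapping control, such as C. elegans on plc-1 RNAi.
2. Immobilize live parental young adults on 5% agarose pads with 0.05 µm polystyrene beads. Adjust the mounting until they almost always complete transit.
3. Mount the mutants identically. Record one of the first three ovulations, ideally the first, by DIC at one frame per second, stopping at exit or after 30 minutes.
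4. Classify each transit as successful, trapped behind a closed valve, returned to the gonad arm, or retained with the valve open.
5. Measure entry (start of entry to distal neck closure), dwell (neck closure to valve opening), and exit (valve opening to closure behind the embryo). Early valve opening gives a negative dwell. Keep unfinished transits in the data as failures.
6. Choose the smallest failure rate, p, that matters to you. The chance of seeing no failures in n animals is (1 − p)^n, so nine animals bring the risk of missing a 30% defect below 5%. Film ten or more after anything abnormal.
7. Test failures against the parental strain with Fisher's exact test, and compare timings.

Report both assays, since high occupancy can also mean slow but successful passage. Describe mutants that fail only on pads as defective under immobilization, because they may be sensitive to mounting. Reserve "no defect detected" for mutants normal in both assays, and list any you cannot film as unresolved.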